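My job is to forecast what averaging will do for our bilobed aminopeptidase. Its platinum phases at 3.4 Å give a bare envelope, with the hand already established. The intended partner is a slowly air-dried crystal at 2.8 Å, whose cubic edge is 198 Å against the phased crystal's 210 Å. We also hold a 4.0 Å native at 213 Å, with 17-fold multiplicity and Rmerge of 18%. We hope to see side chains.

A wrong hand is what everyone fears with a map this poor, but ours is settled.

I keep returning to how the better data were obtained: by physically compacting the sample. Anything built of stiff pieces and soft connections may respond by changing its posture. A procedure that can only slide and turn the whole thing will then be mixing unlike regions, however long it refines.

For us the edge falls by 5.7% and the volume by about 16%, and the two lobes are the pieces that could shift. So my forecast is a real risk of an unreadable map, which might send us off screening new derivatives for nothing. I can't be certain, since lobe motion is only the probable cause of these failures and nobody can give me a safe percentage.

I'll put the 213 Å native first. It differs by just 1.4%, and that counts for more right now than its resolution. Its Rpim is about 18%/√16, or 4.5%, which is acceptable. After density modification I'll sketch in helices, mask them, check the indexing, and run DMMULTI from a near-identity operator. From that I can hope for a recognisable fold, perhaps with one weak lobe.

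Side chains will have to come from the dried crystal afterwards. I'll get there by molecular replacement with each lobe's averaged density, which avoids the errors in my sketched coordinates, then phase from both placements and confirm any model with Rfree.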